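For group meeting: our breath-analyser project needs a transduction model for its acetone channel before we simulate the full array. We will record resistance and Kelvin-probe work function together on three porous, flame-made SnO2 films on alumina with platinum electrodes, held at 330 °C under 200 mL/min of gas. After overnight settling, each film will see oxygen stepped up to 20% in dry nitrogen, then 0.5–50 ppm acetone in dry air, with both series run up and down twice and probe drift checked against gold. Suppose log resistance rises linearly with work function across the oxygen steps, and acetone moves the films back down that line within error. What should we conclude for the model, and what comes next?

At 330 °C, kT is about 52 meV, so simple barrier-controlled conduction would give us a decade of resistance per 120 meV of work function, or somewhat more energy per decade if the small grains are substantially depleted. Acetone retracing the oxygen line would suggest that both gases act through the same surface-charge relationship, with little extra dipole contribution. It would not identify the chemistry, since consuming adsorbed oxygen and creating surface vacancies could look alike.

Could the agreement be accidental? A probe error of 10 meV corresponds to about 20% in resistance, which could hide a dipole at 0.5 ppm but is small against a severalfold response higher up. The gold checks and repeated sweeps make drift an unlikely explanation. The probe sees the top of the film while the electrodes sample deeper, so acetone burning on its way in could separate the readings, but that should pull them off the line, and three films agree.

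The larger gap is between our gas and breath. Exhaled air contains around 5% water and roughly 1 ppm acetone, or 50,000 water molecules for each one we want to detect. Even removing 99% leaves a 500-fold excess. Water hydroxylates SnO2 at this temperature, and can both change the surface charge and add dipoles that shift work function without a matching resistance change. A plausible 50 meV dipole would put our inferred resistance out by a factor of about 2.6. By comparison, oxygen falling from 20% to 16% should move resistance only about 10%. Humidity will probably alter acetone sensitivity too, though dry data cannot tell us how much.

We will adopt the single fitted line as our dry-gas transduction law. Before simulating the array, we will repeat the acetone series on the same films at three water levels spanning what the sensor will receive, recording both signals to establish whether the line, the acetone response along it, or both need a humidity term.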